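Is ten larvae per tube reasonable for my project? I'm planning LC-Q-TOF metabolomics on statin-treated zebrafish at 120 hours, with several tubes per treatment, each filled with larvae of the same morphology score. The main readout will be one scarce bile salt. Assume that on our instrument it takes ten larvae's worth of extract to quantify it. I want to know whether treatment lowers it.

A lone larva can give nearly the same filtered feature count as ten, although labs vary and each should check its own setup. When singles also capture the compounds of interest, pooling wastes animals and can blur metabolically different phenotypes together.

Your bile salt takes ten larvae to quantify, however, so the overall feature count is beside the point. Ten is your smallest adequate pool, and you are already matching morphology. Go ahead with ten per tube, treating each independent tube as one replicate.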